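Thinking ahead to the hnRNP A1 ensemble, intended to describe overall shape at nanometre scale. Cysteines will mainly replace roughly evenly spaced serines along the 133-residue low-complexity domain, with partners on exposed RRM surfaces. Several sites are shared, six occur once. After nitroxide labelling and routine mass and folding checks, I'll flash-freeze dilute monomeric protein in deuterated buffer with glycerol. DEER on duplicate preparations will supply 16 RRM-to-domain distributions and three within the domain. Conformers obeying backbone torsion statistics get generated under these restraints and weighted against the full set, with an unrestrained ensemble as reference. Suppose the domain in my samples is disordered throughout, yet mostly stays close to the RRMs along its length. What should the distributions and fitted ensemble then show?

Spin labelling and DEER modelling were developed largely on folded proteins, where a stable structure tolerates a small label and each pair has a fairly narrow distance distribution. The RRMs have those properties, but a disordered domain does not, so both assumptions need examining.

Without a stable fold, a hydrophobic nitroxide could add a contact that draws the chain towards the RRMs. However, each molecule carries only one or two labels in a 133-residue domain already rich in aromatic residues and arginines. Replacing mainly serines preserves those stronger interaction sites. To create proximity along the whole chain, labels at many different positions would each have to outweigh the native interactions. Local shifts are plausible, but a consistent global artefact is unlikely. The six sites used only once have less direct cross-checking, although chain connectivity ties them to their neighbours.

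Treating each restraint as a single distance would also misrepresent a disordered chain. This plan instead fits whole distributions with a population of conformers, and backbone torsion statistics are a suitable starting point for such material. Separate pair distributions cannot establish which contacts occur simultaneously, but that limits fine detail more than overall shape.

Finally, a folded protein resists rearrangement during cooling, whereas this domain could compact or associate. Dilute monomeric protein, glycerol and rapid freezing limit association. Some cooling shift remains possible, but it is unlikely to turn a disordered, nearby chain into an ordered or remote one.

The 16 RRM-to-domain distributions should therefore be broad, spanning several nanometres, and shifted to shorter distances than the unrestrained reference, most clearly for sites far along the sequence. The three internal distributions should also be broad. The fitted ensemble should contain many dissimilar conformers forming a compact cloud around the RRMs, with a smaller radius of gyration than the reference and a minority of extended chains.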